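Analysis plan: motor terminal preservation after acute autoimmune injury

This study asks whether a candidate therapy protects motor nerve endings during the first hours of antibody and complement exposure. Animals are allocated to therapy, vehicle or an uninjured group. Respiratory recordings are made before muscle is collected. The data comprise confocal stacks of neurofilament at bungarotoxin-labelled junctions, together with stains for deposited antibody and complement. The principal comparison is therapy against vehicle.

The primary outcome will be each animal's percentage of terminals with continuous, well-defined neurofilament branches, with fragmented terminals counted as injured. Early damage can leave stained debris in place. Outcomes based on occupancy or fluorescence treat that debris as preserved nerve and may show no difference even when a therapy works.

**Calibration.** Injured and uninjured pilot samples will be examined at the study time point. This is necessary because support for the approach is limited, and some injuries clear neurofilament, in which case signal measures are adequate. Reference images and written criteria will be locked before treatments are compared, with uninjured tissue defining acceptable irregularity. Any change in antibody, strain, dose or timing will require a new pilot.

**Sampling and scoring.** A minimum of 100 endplates per animal will be identified solely from bungarotoxin. An observer unaware of allocation will visually assign each to one class. Terminals with uninterrupted branches will be recorded as normal. Those made up of separated pieces or puncta will be recorded as fragmented, whatever their intensity or extent. Those indistinguishable from background will be recorded as absent. Possible interruptions will be followed through successive optical planes, since projection can mask them and sectioning can introduce them.

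**Calculation.** Percentage normal will equal 100 × normal / (normal + fragmented + absent). The animal will be the unit of analysis, and the difference between therapy and vehicle will be given with a confidence interval. Each class will be reported, and no analysis will combine the normal and fragmented classes. Intensity and coverage will be secondary outcomes.

**Validation.** Uninjured animals must score overwhelmingly normal, and agreement will be checked with an independent blinded observer. After confirming similar antibody deposition in the injured groups, we will relate scores to C3c, membrane attack complex and respiratory function.

**Interpretation.** Unchanged fluorescence will not by itself be accepted as evidence of intact axons, particularly where complement is deposited and breathing is impaired. Fragmentation will be taken to indicate cytoskeletal damage, without any claim about lasting denervation.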